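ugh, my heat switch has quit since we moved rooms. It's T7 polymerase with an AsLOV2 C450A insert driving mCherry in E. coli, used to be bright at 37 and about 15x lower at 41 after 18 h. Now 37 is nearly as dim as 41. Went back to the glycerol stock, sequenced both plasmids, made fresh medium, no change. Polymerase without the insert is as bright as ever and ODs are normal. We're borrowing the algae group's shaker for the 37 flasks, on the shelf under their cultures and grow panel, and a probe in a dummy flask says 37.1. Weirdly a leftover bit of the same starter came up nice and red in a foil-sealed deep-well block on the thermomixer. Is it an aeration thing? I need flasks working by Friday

My best bet is the grow panel. Wrap your 37 °C flasks in foil, leaving the closure free to breathe. C450A removes the normal LOV photochemistry, so brief handling light is fine, but hours of even modest blue light can switch the domain anyway, probably by photoreducing the flavin. That would explain why the polymerase without the insert is fine and why the foil-sealed block went red.

Aeration is less likely. mCherry needs oxygen to mature, but deep wells are usually worse aerated than flasks, and your control is bright with normal ODs. The other candidate is the panel warming the cultures, though 37.1 rules that out if the dummy had the same volume, position and hours under the light.

Tonight, split one dark-grown starter into these, in duplicate, for the usual 18 hours:

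- Put wrapped and unwrapped flasks side by side in the algae shaker, with identical volumes and closures.
- Add wrapped and unwrapped no-insert controls beside them.
- Run wrapped flasks at 41 °C to check that the full range is back.
- Repeat the thermomixer block as your positive control.

If you have room, start your real experiment in wrapped flasks too, which could save you a day. Then compare mCherry per OD tomorrow:

- If wrapping restores the signal, it's the panel, and foil is your fix. A probe in wrapped and unwrapped dummies will tell you whether heat contributes.
- If both stay dim but the block is red, log the temperature overnight, since a spot reading can miss a drift. Measure the liquid in the block too, as it may run cooler than its setting. Meanwhile, try wrapped flasks in another shaker at 35 to 36 °C, with 10% and 20% fills to test aeration.

If flasks still aren't behaving by Thursday, grow several deep wells and pool them for Friday. From now on, keep both temperatures dark, starters included, so that lighting can't contribute to your fold change.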